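A hasty reader takes every Gag-stained patch in a chick embryo for cells infected by the gene-delivery virus RCAS. Yet chickens inherit viral sequences that can make this protein, even in certified pathogen-free flocks. Standard material can contain working genes that nobody asked for, and their effects get assigned to the experiment.

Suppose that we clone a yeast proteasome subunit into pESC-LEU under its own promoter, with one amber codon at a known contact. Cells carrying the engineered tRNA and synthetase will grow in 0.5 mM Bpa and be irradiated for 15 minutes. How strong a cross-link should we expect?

The vector, like the flock, is being presumed empty of anything relevant. Its counterpart to the inherited virus is a leucine tRNA gene beside the marker. The embryo's passenger adds signal, whereas this one is reported to greatly reduce Bpa incorporation, by an unconfirmed mechanism. Expect a weak or missing band, wrongly suggesting poor contact, although no fold change is available. Chick workers can switch stains, but no antibody restores missing Bpa, so repair the plasmid.

1. Locate the tRNA gene, which starts 463 nucleotides before the LEU2 start codon in pESC-LEU. Search other LEU2 vectors by sequence, as maps may omit it.
2. Verify that HpaI and SfoI cut nowhere else, then remove the segment between them.
3. Purify and religate the blunt-ended backbone.
4. Sequence the junction and confirm growth without leucine.
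5. Build the amber construct in this repaired backbone.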